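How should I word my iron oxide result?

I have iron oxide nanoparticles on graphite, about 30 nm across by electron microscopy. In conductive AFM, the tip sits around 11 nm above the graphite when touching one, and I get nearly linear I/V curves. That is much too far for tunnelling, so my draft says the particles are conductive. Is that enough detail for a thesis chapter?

For now, write: "Current was observed but could not be distinguished from tip–substrate leakage."

Your relevant distance is 11 nm, whatever the diameter. Leakage of uncertain origin can give insulating particles convincing curves at gaps up to around 20 nm, so excluding tunnelling does not settle the question. Experience differs between labs, with some instruments going quiet at just 2–6 nm. You need to test yours.

Put an insulator such as vaterite and a conductor such as gold on graphite, choosing particles that cover your height range. Dry them and your sample overnight under vacuum, and measure in dry gas without changing tip type or settings. Roughly 100 bare-graphite sweeps will show your conductance ceiling.

For every particle sweep, subtract the substrate's z position from the tip's contact position, and plot the slope dI/dV near zero volts against that height. Your cutoff is where the insulator sinks into the noise while gold remains high. Oxide points that keep a clear slope above it support a qualitative claim of conduction, though they give neither absolute conductivity nor carrier identity.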